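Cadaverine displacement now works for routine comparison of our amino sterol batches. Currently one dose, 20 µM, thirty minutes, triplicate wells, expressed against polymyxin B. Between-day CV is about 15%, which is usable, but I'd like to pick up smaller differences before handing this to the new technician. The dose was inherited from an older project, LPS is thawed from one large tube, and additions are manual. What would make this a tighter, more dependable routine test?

I'd check the dose first, because if 20 µM is near the plateau, different batches will look alike however precise you are. Run a full curve on one good batch and choose a concentration giving about half its maximal displacement. If the curve turns down at high doses, as it can with detergent-like amines, stay on the rising side, since past the peak a stronger batch could read lower. Aliquot that batch as a reference and express results against it on every plate, since it should track daily variation better than polymyxin B. Keep polymyxin as the positive control.

The LPS tube is my likeliest source of drift, as repeated thawing and uneven dispersal change its aggregation. Mix it thoroughly, freeze single-use aliquots from one lot, and give each the same vortexing and bath sonication. Aliquot the dye too.

Prepare one LPS and dye master mix, equilibrate it for a fixed time, and add compounds from a dilution plate by multichannel, keeping solvent constant. Avoid edge wells, hold the temperature steady, and check once that the signal is stable at thirty minutes. For close comparisons, use three doses around the midpoint and independent weighings, since weighing errors and salt or water content can masquerade as potency differences.

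Before handing over, have the technician run the reference on three days alongside a sample deliberately diluted to 80%. That shows whether you can resolve a 20% difference and gives provisional acceptance limits for the reference and the dye-only to LPS-plus-dye signal ratio.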